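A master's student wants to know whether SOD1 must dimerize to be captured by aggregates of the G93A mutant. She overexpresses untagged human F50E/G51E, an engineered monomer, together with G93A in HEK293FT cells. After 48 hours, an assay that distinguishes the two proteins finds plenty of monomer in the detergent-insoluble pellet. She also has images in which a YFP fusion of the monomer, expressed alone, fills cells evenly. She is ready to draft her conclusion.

**1. Most people would first count the pelleted monomer as captured. Why does that fail?**

Although nearly native when purified, untagged F50E/G51E becomes insoluble by itself when overexpressed in these cells. By 48 hours it roughly matches the strongly aggregating mutant A4V. She should expect a substantial pellet even without G93A.

**2. Don't her images show that it is soluble?**

They show only that a fusion forms no visible inclusions. Evenly spread protein can still be detergent-insoluble, and the construct she fractionated had no tag.

**3. What should she do before concluding anything?**

She should express the untagged monomer alone, matching cells, expression level, harvest time and detergent, and calculate pellet signal divided by supernatant signal beside wild-type and A4V standards. Appearance in the pellet is a usable readout only if that baseline is near wild type. Otherwise, she should compare ratios with and without G93A at 24 and 48 hours. She cannot subtract a fixed background, because co-expression can change it. Claiming shared aggregates also requires separate evidence of association.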